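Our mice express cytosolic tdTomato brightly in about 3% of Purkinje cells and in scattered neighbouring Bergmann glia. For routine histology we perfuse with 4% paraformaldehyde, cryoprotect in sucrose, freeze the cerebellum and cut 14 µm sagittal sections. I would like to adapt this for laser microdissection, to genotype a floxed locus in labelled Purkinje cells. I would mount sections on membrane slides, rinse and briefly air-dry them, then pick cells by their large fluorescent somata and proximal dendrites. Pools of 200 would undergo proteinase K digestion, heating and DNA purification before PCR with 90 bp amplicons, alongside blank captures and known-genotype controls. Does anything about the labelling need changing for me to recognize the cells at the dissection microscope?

For you to recognize these cells, the tdTomato has to stay in place, remain visible and outline something you cannot mistake for a glial cell.

Retention would be the main worry in fresh-frozen tissue, where soluble tdTomato can leak out on thawing and rinsing. Your perfusion crosslinks it in place before freezing, however, so it should survive the rinse as it does in your routine histology.

Visibility will probably be somewhat poorer on a dry membrane slide, because drying can dim the protein and uncovered tissue scatters light. But you are starting with a bright label, drying only briefly and avoiding alcohol and xylene. With just 3% of Purkinje cells labelled, you need only pick out large, isolated bright objects among mostly dark neighbours, which leaves room for some loss of contrast. Digestion and heating come after selection, so they cannot affect it.

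Could a labelled Bergmann glial cell make an unlabelled Purkinje cell look positive? They share a layer, but a Purkinje soma is roughly 20 µm across, about twice the glial diameter or more. Glial wrapping would give a rim around a dark soma, with thin radial fibres, whereas your targets have a filled soma continuous with a thick dendrite. Sagittal sections follow the plane of that dendrite. Some profiles will be incomplete at 14 µm, but your criteria already exclude them.

The glia matter more when you cut, because an adjoining nucleus could enter a correctly identified capture. A labelled glial cell could then contribute a recombined allele, which blanks and known-genotype controls would not reveal.

Nothing about the labelling needs changing. Go ahead with native tdTomato fluorescence, cutting close to each soma and passing over any with a labelled glial cell body against the cut line.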